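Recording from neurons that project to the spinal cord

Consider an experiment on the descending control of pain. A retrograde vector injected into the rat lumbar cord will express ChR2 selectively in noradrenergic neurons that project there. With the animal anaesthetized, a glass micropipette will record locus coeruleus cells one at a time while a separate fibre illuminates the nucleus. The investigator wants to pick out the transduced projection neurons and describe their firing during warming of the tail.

The conventional test asks for a prompt, precisely timed spike after a brief flash. Passing it is good evidence of expression, but failing it is weak evidence of absence. Rat locus coeruleus contains slow responders after spinal as well as local vector injection, and some need pulses lasting about 0.1–1 s. Small photocurrents are the likely reason. A cleaner recording does not help, because the flash ends before the cell has been driven to fire.

The search should therefore begin with long pulses. On isolating a spontaneously active, broad-spiked cell, apply 1 s of 445 nm light, initially at 20 mW, and compare firing with baseline. For each excited cell, go on to pulses of 5–100 ms. Confirm noradrenergic specificity afterwards with dopamine β-hydroxylase staining.

A slow rise does not prove direct activation, and results vary among laboratories. Check in slices from identically injected rats that long pulses excite labelled cells alone, and report slow responders apart if their unlabelled neighbours are also excited. Given the expected selectivity, include slow cells in the tail-warming analysis as provisionally tagged projection neurons, stating the duration each required.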